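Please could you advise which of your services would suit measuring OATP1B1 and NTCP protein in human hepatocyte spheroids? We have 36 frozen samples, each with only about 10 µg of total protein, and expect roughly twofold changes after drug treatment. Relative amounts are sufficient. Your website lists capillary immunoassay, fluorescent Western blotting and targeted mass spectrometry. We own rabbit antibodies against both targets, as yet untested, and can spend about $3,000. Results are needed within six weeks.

We would recommend capillary immunoassay, provided your antibodies pass a small pilot. It typically needs 1 to 2 µg per target, leaving enough for repeats, and should resolve twofold changes with adequate biological replication. Fluorescent Western blotting could consume each sample in one lane.

For the pilot, please send both antibodies, about 100 µg of spare hepatocyte or spheroid lysate, and a negative control such as untransfected HEK293 lysate. We would check specificity, linear range and sample preparation, comparing room temperature with 37°C for each target because transporters can aggregate at the standard 95°C, and occasionally even at 37°C. Both targets are glycosylated, so PNGase F can help identify broad peaks. Please also check whether your OATP1B1 antibody recognises OATP1B3.

Allow roughly two weeks for the pilot and two for the study, which would take about four runs with total protein normalisation and a shared reference lysate. Your budget is plausible but tight, so we would need to confirm pricing and scheduling first.

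If either antibody fails, targeted mass spectrometry is the fallback. It measures both proteins in one digest and distinguishes related transporters, but 10 µg leaves little margin, and assay setup could exceed your budget.

Meanwhile, keep the samples at −80°C. Include the buffer composition when you submit them, and flag any residual Matrigel or serum, which would inflate the protein estimates.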